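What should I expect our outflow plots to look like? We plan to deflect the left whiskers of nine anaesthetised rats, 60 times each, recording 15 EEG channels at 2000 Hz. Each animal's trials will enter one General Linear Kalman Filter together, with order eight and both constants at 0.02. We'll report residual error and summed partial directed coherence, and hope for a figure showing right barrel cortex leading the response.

Much depends on the combination of a long list of unknowns with very quick updating. An estimator built that way has little memory with which to tell a lasting relationship from a coincidence. It accommodates both, so it can reproduce a recording faithfully while misrepresenting what produced it.

Entering trials together makes this particular filter adapt faster, and each channel pair has eight lags in which coincidences can lodge. So expect reassuring residuals, with outflow scattered over electrodes that should be minor. Right barrel cortex may be indistinguishable from its nearest rival, tempting you to describe a response with no leader.

That is how joint fitting fails at high sampling rates with customary constants, and adjusting the order alone is unlikely to cure it. To recover the driver, filter each of the 60 epochs by itself and average the squared partial directed coherence afterwards. Keep eight lags if 4 ms covers your longest delay, and begin with constants of 0.02–0.05. Barrel cortex should then stand out, although its peak will be somewhat delayed. If the figure must show precise timing, and you know the interaction timescales, use the joint model after antialiased downsampling to 500 Hz, with the order cut to two.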